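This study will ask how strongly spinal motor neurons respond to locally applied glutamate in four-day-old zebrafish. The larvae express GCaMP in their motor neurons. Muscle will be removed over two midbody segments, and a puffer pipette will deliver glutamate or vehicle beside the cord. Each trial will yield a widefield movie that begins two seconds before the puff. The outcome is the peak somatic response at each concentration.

Imaging reports only cells that contain indicator, so the preparation must preserve its route of entry. When AM dye is applied to muscle, that route is thought to be motor axons, which calls for removing skin alone and loading for an hour. These neurons make their own GCaMP, so clearing muscle cannot change which cells received indicator. Dissection will proceed as usual. We will subtract background, calculate ΔF/F = (F − F0)/F0 using the pre-puff mean as F0, and average peak responses within each larva at each concentration.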